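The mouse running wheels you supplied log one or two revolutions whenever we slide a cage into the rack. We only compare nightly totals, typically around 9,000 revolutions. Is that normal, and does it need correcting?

Yes, that's normal, and it doesn't need correcting. The wheels turn very freely so that a mouse can start them easily, and the nudge of sliding a cage into the rack is enough to move one past its sensor and register a count or two.

Two revolutions in 9,000 is about 0.02% of the total. Even if you moved a cage five times during a recording, you would add only about 0.1%, which is far smaller than the ordinary variation in one mouse's running from night to night. If the cages go in before your nightly counting window starts, those counts won't be in the totals at all.

You can use the data you already have as they are, and carry on racking the cages and comparing nightly totals in the same way.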